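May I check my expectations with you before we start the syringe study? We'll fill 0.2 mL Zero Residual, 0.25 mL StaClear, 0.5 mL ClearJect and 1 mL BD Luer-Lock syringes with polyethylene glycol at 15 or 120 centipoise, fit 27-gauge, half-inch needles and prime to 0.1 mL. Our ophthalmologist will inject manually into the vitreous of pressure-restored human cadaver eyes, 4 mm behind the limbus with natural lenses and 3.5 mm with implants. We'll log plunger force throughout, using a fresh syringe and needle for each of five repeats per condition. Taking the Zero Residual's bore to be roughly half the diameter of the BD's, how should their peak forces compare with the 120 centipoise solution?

We can start with force as pressure times plunger area, plus friction. The usual Poiseuille calculation was developed for simple liquids and assumes laminar flow at constant viscosity. Does PEG qualify? Long, entangled chains can shear-thin, but ordinary PEG solutions at 120 centipoise are close to Newtonian, and flow here is comfortably laminar. Besides, identical needles at equal flow impose identical shear, so any thinning would affect both syringes alike.

Let's deliver 0.1 mL in five seconds through a needle bore of about 0.2 mm. We need roughly 800 kPa, giving about 14 N on the BD's 4.7 mm plunger and 3.5 N on one half as wide. Seal friction of perhaps a newton narrows that ratio somewhat.

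Could the eyes blur the difference? Their pressure starts at about 2–3 kPa and might rise to around 10 kPa, only about 1% of the driving pressure. Vitreous is mostly water and offers little resistance compared with the needle, while lens status merely shifts our entry point. Injection speed matters more, because our ophthalmologist may ease off with the stiffer syringe. To erase the difference, though, BD injections would have to take about four times as long. Partial compensation is more plausible, and our force traces will show the durations.

We should expect clearly lower peak force with the Zero Residual. At matched injection times it should need roughly a quarter to a third of the BD's force, with manual pacing possibly bringing that nearer a half.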